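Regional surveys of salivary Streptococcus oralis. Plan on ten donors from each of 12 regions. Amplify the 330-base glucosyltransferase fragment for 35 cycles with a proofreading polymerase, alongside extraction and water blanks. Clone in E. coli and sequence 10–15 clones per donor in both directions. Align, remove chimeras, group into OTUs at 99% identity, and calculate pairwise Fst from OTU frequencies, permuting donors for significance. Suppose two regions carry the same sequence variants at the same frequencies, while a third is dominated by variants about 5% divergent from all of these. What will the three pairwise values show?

Let's call the matching regions A and B, and the divergent one C. Frequency-based Fst was built for loci with a few discrete alleles, sampled from independent individuals. We are treating OTUs as alleles, so we need to see whether they behave that way.

First, could the cutoff create the pattern? Over 330 bases, 99% identity allows about three differences, whereas 5% divergence means sixteen or seventeen. C's variants therefore stay separate at 98% or 97% too, and we would have to loosen the cutoff to around 95% to merge them. A and B match however we group them. Proofreading keeps PCR errors mostly well within the three-base allowance.

Second, do we have only a few alleles? Oral streptococci can be diverse, and high diversity within regions limits Fst even when nothing is shared. With no shared OTUs, a usual pairwise estimator roughly equals the chance that two sequences from the same region belong to the same OTU. Two equally common OTUs per region would give about 0.5, and ten would give about 0.1. That changes the size of the values but leaves their order intact.

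Third, clones from one mouth are not independent. Permuting whole donors handles that in the significance test, although ten donors per region will leave some noise in the estimates.

So we expect A against B to be near zero, possibly slightly negative, and not significant. A against C and B against C should be clearly positive, about equal, and very likely significant. Those two values need not approach one, and they do not measure the 5% divergence itself, because OTU frequencies record only whether sequences fall in the same group.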